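You might think that the proteins were broken if you rebuilt the bacterial Tat export machine in artificial vesicles and saw no transport. But the machine also needs a membrane glycolipid, MPIase, which is probably lost during preparation. Put that back and the same proteins move cargo.

Now consider antibodies against a sugar-bearing site on HIV. Try to fish them out of plasma with one isolated envelope subunit, and many stay behind, so you conclude that they target something else. Possibly they prefer the assembled envelope, though different sugars could also explain it. In both cases, a stripped-down preparation hides a real capability.

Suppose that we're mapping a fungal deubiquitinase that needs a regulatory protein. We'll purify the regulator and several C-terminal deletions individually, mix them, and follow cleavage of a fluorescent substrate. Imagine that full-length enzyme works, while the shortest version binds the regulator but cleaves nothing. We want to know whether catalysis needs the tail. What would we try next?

Our mixture is the artificial vesicle, and our deletion is the lone subunit. It has been deprived of its normal surroundings, so we risk crediting the tail with a catalytic job that it doesn't have.

But notice a difference. You can supply the glycolipid afterwards, whereas our regulator may already have come too late. Co-expression can yield an active truncated enzyme where mixing yields only an inactive complex, apparently because the partner chaperones the new chain. Neither binding nor a healthy full-length control rules that out.

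We don't know that this deubiquitinase behaves so, and we should test it. Co-express each deletion, and full length, with the regulator. Isolate unaggregated complexes and assay with saturating regulator, including a co-expressed catalytically dead mutant to expose contaminating activity. If the shortest version now cleaves, the tail is unnecessary for catalysis and probably assists assembly.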